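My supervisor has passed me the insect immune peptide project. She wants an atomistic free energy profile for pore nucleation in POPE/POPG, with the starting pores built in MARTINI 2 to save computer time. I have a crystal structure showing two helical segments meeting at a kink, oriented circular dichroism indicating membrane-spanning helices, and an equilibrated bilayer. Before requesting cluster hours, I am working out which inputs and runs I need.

Above all, I must mark the entire peptide as helical in the coarse-grained topology, kink included. The dichroism tells me about the membrane state, and that is the state I need. Accepting the crystal assignment would remove dihedral restraints at the kink and let peptides slide into the pore bent into a U. They could take microseconds to straighten, so my atomistic runs would inherit a poorly supported pore. I might overestimate its cost by tens of kJ/mol and still see a stable curve. Natural bending remains possible after backmapping.

My coordinate, ξ, will be the smoothed share of slices holding water or phosphates in a cylinder across the bilayer. I need 0.2 nm slices for beads and 0.1 nm slices for atoms, with enough of each to put the flat, bare membrane near 0.2.

The peptides start adsorbed on a single leaflet. A 50 ns pull with a 30,000 kJ/mol force constant takes ξ to 0.7, followed by a 5 µs hold. An unlined defect means starting over with a target 0.025 higher. Then I move up to 1 in roughly 0.1 steps lasting 500 ns apiece.

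Window spacing is 0.05 up to 0.7 and 0.025 beyond, and each window gets 500 ns of equilibration before backmapping. Atomistic sampling takes about 50 ns per window, with 5,000 kJ/mol in the lower range and 10,000 in the upper. Everything after the first 10 ns goes into weighted histogram analysis. I must budget for three complete replicas and a lipid-only control.

The helical default rests on limited evidence, its energies lack experimental validation, and other groups' results are mixed. I will therefore count spanning and U-shaped copies before and after conversion, watch for settled tilts, and check that the curve flattens as lining begins. Spare hours will go to a hinged preparation, reported separately, without assuming that the lower answer is right.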